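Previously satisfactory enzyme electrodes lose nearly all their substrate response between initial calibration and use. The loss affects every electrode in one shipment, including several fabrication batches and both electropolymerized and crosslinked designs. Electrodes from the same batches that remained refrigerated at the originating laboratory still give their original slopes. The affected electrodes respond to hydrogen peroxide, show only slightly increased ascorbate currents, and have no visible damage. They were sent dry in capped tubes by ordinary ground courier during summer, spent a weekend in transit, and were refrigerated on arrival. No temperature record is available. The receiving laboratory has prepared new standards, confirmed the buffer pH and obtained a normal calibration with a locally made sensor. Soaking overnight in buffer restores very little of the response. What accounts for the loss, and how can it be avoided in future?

The enzyme was most likely inactivated by heat in transit. Parked vehicles and depots can exceed 50 °C in summer, and a weekend is long enough to do serious damage. Moisture would make this worse, because an electrode capped while slightly damp sits in warm, humid air, where proteins are much less stable than when thoroughly dry.

The peroxide response shows that the platinum and connections work, while the nearly unchanged ascorbate rejection shows that the barrier is largely intact. Failure across batches and designs, with healthy refrigerated controls, points to the journey. Without a temperature record, heat remains an inference. Drying damage is the other candidate, particularly if the retained electrodes were stored wet. Either way, the failed overnight soak means these electrodes should be replaced.

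To distinguish the causes, calibrate some retained electrodes and hold groups of three for 72 hours under four conditions: refrigerated as usual, desiccated at room temperature, desiccated at 50 °C, and packed as before at 50 °C. Loss only in the heated groups implicates temperature, and better survival with desiccant shows that moisture contributes. Loss at room temperature suggests drying itself.

For the next shipment, rinse off buffer salts, dry the electrodes, and seal their tubes in a foil pouch with silica gel. Send them overnight early in the week, in an insulated box at 2 to 8 °C with a temperature logger. Separate them from the cold packs to prevent freezing. On arrival, refrigerate them, and let the pouch reach room temperature before opening to avoid condensation. Rehydrate for about an hour and recalibrate before use.

If drying proves harmful, try a dip in 5% trehalose beforehand, or ship them chilled in buffer. Send a few calibrated electrodes as a trial before committing a full batch. Where cold transport is unreliable, the fallback is to ship polymer-coated electrodes and apply and crosslink the enzyme at the receiving laboratory.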